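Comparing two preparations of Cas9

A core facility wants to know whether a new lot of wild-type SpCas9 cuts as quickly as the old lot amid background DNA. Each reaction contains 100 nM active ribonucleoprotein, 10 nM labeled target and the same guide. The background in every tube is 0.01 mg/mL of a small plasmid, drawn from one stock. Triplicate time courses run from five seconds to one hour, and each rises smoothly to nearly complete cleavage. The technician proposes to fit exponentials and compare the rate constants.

The proposed analysis is appropriate. Background DNA complicates such comparisons when one kind is taken to stand for another at equal mass. In particular, a heavy dose of sheared genomic DNA can suppress the amount of product much more than plasmid does, with little further change in the fast rate. Here, both lots meet the same plasmid stock at the same low dose, and both finish cutting the target. The rate constants therefore answer the question.

For each lane, divide the product signal by the sum of product and uncut signals. Fit each replicate to Y = A(1 − exp(−kt)), where A is the plateau and k is the observed rate constant. Confirm that several points lie on the rising part of the curve, and add a second exponential only if the residuals clearly require it.

Calculate the ratio of the new lot's mean rate constant to that of the old lot, with a confidence interval based on the replicates. Accept the lot if that interval lies within the facility's usual tolerance, and record the reaction conditions with the result.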